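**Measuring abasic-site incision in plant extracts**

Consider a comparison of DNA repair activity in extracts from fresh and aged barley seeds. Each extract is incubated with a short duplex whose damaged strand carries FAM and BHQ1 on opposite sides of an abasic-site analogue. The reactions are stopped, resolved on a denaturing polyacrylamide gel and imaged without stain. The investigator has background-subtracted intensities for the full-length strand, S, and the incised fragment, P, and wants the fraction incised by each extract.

Each intensity arises from the amount of DNA in a band multiplied by its brightness after electrophoresis. That brightness may differ sharply from its value in the tube. BHQ1 can lose most of its effect in a denaturing gel, and the full-length strand may then exceed half the brightness of an equimolar fragment. Corrections drawn from FRET distances or solution quenching consequently inflate the remaining substrate and can understate incision severalfold. Uncorrected intensities err more modestly in the opposite direction.

The proper weight comes from equimolar intact and fully incised standards run alongside the samples. With f defined as the incised standard's signal divided by the intact standard's, the fraction incised is P/(P + f × S). Bands are assigned by mobility against extract-free and inactivated-extract controls.

At equal loading, the denominator should be constant. An increase with incision means f is too low, whereas a decrease means f is too high or DNA is being lost.

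The suspected mechanism, chemical alteration of the quencher, remains unconfirmed, and f must be determined for each probe and protocol.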